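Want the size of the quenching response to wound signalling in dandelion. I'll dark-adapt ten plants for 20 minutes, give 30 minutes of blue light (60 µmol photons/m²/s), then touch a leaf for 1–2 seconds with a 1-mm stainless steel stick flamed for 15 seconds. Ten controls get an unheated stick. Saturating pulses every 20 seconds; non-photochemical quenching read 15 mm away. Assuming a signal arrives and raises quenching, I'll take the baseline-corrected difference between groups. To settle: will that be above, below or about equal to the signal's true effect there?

Let's draw the leaf, with the burn here and our reading spot 15 mm away. First we ask whether heat itself could cross that gap and change quenching, since the cold stick wouldn't control for that. Wet tissue has a thermal diffusivity of roughly 0.14 mm²/s, so conduction over 15 mm takes many minutes, whereas a thin leaf sheds heat to the air within tens of seconds. The warming therefore dies away within a few millimetres. We'd probably need a degree or more at our spot to matter, and a brief touch from a 1-mm tip should deliver far less, provided we keep the flame itself away.

Next we look at what we're subtracting. If the cold touch launched the same signal, we'd remove part of the real effect and come out low. But a light touch that doesn't crush tissue mostly produces a small, local response, while a burn kills cells and drives a much stronger hydraulic and electrical disturbance. Our controls would need a sizeable fraction of the burn response at 15 mm, which is unlikely and would show as a step in their traces.

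Finally, we consider the light. Pulses every 20 seconds add appreciably to a background of only 60 µmol photons/m²/s, and blue light can move chloroplasts, which changes apparent quenching. Both groups share these influences, though, so the drift subtracts out. To distort the difference badly, the light would have to push quenching near its ceiling, and this regime should leave plenty of headroom.

So we expect the baseline-corrected difference to be about equal to the signal's true effect at that spot, under this light and pulse regime. We should compare the groups at matched times after contact, because the response will change over time.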